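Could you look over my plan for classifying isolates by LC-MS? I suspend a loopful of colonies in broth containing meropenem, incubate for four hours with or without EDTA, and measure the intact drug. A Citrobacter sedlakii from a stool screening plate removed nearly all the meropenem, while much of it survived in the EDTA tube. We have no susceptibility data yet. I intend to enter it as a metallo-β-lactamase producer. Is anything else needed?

Enter it as unconfirmed and keep interim precautions. LC-MS measures drug loss accurately but cannot tell you why EDTA prevented it. In a suspension this dense, a weak serine enzyme such as this species' chromosomal SED-1 can consume meropenem. EDTA plus meropenem may then spare the drug by suppressing the cells. That mechanism is inferred from little evidence, so test it in your system.

1. Obtain carbapenem and ceftazidime-avibactam MICs at standard inoculum, plus carbapenemase PCR.
2. Run imipenem with and without relebactam, alongside known class A and metallo-β-lactamase (MBL) producers. Protection by relebactam supports a serine enzyme. This is your most useful extra run.
3. Repeat the EDTA comparison in water, where cells cannot grow. An MBL should still be inhibited, so compare the isolate with both controls.
4. Sequence the isolate if the answer remains unclear.

Do not stop after step 1, however reassuring it looks. Real MBL producers, including those with IMP-27, can combine low carbapenem MICs, negative PCR and ceftazidime-avibactam susceptibility. Dismissing your result requires the inhibitor work or sequencing.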